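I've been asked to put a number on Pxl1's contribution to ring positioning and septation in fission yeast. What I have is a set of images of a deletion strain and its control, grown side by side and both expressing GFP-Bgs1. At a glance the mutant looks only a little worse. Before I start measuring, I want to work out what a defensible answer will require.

The marker matters most here. GFP-Bgs1 partially suppresses both defects I'm supposed to measure. It is tempting to say that the control takes care of that, but its septa can hardly become more central. The mutant improves and the gap closes. Perhaps the fusion makes Bgs1 more stable or active and stops sliding sooner, though that is unproven.

First, I need four strains: control and deletion, each with and without the tag, with all other markers matched. I'll grow replicate cultures and stain with Calcofluor White so I can score them all alike.

Second, I'll measure length L and septum-to-nearest-tip distance d, then plot the distribution of 100 × (L/2 − d)/L and report the share above 10%. I'll tally cells with one septum and with several separately. Without the tag, I expect about a third of mutant septa to be off center and nearly half the cells to be septated.

Third, my main number will be untagged mutant minus untagged control. Subtracting that from the corresponding tagged difference gives the tag bias, with a confidence interval across replicates. Negative means suppression, and positive means aggravation. I can't borrow a correction factor, since the evidence involves one construct and linkers or expression levels may matter.

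Fourth, I'll confirm sliding by filming a ring marker about every three minutes from spindle appearance, with Bgs1 untagged. Ags1-GFP would also follow the rings, but whichever marker I choose must be checked against the untagged mutant. Cdc15-GFP is out, because that C-terminal fusion is lethal with pxl1Δ.

If I can't get new strains, I'll say that Pxl1 contributes, specify GFP-Bgs1, and call my number a probable underestimate. I won't describe the role as minor. I'll also check any other ring mutant we study this way, since the fusion reportedly helps rng2 cells lacking the IQ motifs.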